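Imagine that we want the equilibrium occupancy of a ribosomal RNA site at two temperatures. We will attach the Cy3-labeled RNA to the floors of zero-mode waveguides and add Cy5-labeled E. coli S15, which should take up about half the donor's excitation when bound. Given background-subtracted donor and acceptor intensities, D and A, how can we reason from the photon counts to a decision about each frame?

Simply counting frames with A/(A + D) above 0.25 can overstate occupancy. In some waveguide traces, extra acceptor signal comes and goes without any donor drop, and the ratio treats it as energy transfer.

To see the consequence, choose units in which the donor without FRET, D0, equals 1. Assume equal detection of the dyes and call the extra signal x. Free RNA gives D = 1 and A = x, while bound RNA gives D = 1/2 and A = 1/2 + x. At x = 1, free RNA has a ratio of one half, exactly like a clean complex. The donor still tells them apart, so we weight the acceptor by the donor's squared displacement:

M(t) = A(t) × [D(t) − D0]².

Apart from noise, free RNA now scores zero at any x. Bound RNA scores (1/2 + x)/4. A frame bound for half its length has D = 3/4 and A = 1/4 + x, so it scores (1/4 + x)/16. That is one eighth of the bound score when x is zero, approaching one quarter as x grows.

The procedure follows from these values.

1. Examine both channels and select traces with independent acceptor movement.
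2. Discard donor blinks and bleaching. With D = 0, M equals x and could imitate binding.
3. Estimate D0 for each trace, starting with the median of its upper donor plateau.
4. Evaluate M in all retained frames.
5. Read the bound level where x is least, since x raises it. Try a single threshold at one eighth to one quarter of that level, provided noise stays below it, and count higher frames as bound.
6. Superimpose the calls on both channels and check for opposing steps on entry and exit.

Practical support extends to S15 on ribosomal RNA with a stable donor and FRET near one half, and does not show better accuracy than manual cutoff adjustment. Where well-separated states leave the baseline clearly under 0.25, keep that cutoff. For the other traces, calculate occupancy from M.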